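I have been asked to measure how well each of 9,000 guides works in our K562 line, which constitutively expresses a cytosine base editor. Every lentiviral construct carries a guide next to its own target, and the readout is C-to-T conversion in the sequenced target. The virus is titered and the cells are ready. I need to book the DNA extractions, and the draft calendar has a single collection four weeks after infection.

Four weeks sounds safe because an edit never reverts. But I am measuring a fraction of a growing population. If active editor slows growth, cells with little activity take over. That cause is unproven, but editing can fall and replicates diverge from about three weeks, however high the coverage.

I will infect two independent replicates at about 800 cells per construct and book days 10, 14 and 17 as the main harvests. That timing rests on limited evidence, so I will also sample days 3, 6, 21 and 27.

Keeping guides with at least 100 reads in every compared sample, I will plot mean editing at protospacer positions 4–8 by day, and correlate replicates and neighboring days. I want consecutive days that agree and sit near the maximum. Later days stay only if editing and agreement hold.

For each guide and position, I will divide summed edited reads by summed total reads over those days, within each replicate. Before merging replicates, I will check correlation and mean squared difference. Finally, I will correct for recombination by dividing by each guide's correctly paired fraction, measured in an early sample.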